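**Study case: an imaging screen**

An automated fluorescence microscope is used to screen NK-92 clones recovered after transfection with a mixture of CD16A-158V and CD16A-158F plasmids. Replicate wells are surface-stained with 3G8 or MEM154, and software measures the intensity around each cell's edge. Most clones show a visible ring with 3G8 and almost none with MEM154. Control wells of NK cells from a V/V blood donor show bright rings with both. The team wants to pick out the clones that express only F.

The only known V cells on this plate are primary NK cells, which typically display far more CD16 than NK-92 transfectants.

**1. Does a missing MEM154 ring identify an F-only clone?**

No. V transfectants can stain clearly with 3G8 and poorly with MEM154, probably because their receptor density is low. A camera depends on bound antibody just as a cytometer does, and the donor wells demonstrate detection only on receptor-rich cells.

**2. How should the clones be chosen?**

Use 3G8 to find expressers, and treat their variant as unknown. Amplify cDNA covering residues 48 and 158, including a control without reverse transcriptase and parental cells, which retain endogenous FCGR3A. Deep sequence the products, since co-transfected clones may express both variants unequally. Choose clones from those reads.

**3. When could the MEM154 images support a call?**

They could do so if sequence-verified V and F NK-92 clones, grown identically and about as bright with 3G8, were reproducibly distinguishable on this microscope. That check is essential because the evidence comes from one laboratory's flow cytometry, and the cause is unconfirmed.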